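An electrophysiologist naturally assumes that clean recordings from two neurons will reveal any connection between them. In rat hippocampal slices, however, pipettes can find far fewer connections than optical recording does. ATP and GTP spilled from the approaching tips possibly suppress transmission before it can be tested.

Geneticists place similar trust in fluorescent markers. Yet certain multicopy markers almost erase the premature skin ridges of lin-42 mutant nematodes, possibly by tying up a factor that ridge formation needs. In each case the tool alters its living subject without any obvious sign of trouble.

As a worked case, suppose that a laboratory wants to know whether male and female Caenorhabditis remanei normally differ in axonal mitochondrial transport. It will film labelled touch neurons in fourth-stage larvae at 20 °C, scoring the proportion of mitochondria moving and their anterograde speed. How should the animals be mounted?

Both sexes must be restrained, and a treatment common to all groups can displace all their values unnoticed. A paralytic would accompany each observation just as pipette solution or a marker does. Any difference might then reflect how the sexes respond to the drug.

The reason for concern is specific. In C. elegans touch neurons, 3 mM levamisole about doubles the proportion moving, with or without compression, whereas anterograde speed drops by about a quarter. Whether C. remanei responds alike has to be checked.

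The laboratory should therefore mount both sexes under a microfluidic membrane without drug. If levamisole is needed, it should first run membrane-only, drug-only and combined groups for each sex, beginning with fifteen animals apiece at fixed device pressure. Proportion and speed should be analysed separately, and a shift shared by both drugged groups attributed to levamisole.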